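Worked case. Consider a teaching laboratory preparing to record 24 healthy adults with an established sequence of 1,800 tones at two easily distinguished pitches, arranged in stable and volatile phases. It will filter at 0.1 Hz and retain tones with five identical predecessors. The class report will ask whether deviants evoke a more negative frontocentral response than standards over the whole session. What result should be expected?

A restrictive entry criterion is being applied to data that span several conditions. This leaves each condition thinly sampled, so that subtle differences between their effects can disappear into noise. Here there will be about 50–60 trials per tone type and phase, and a real change in mismatch between phases might well be missed. Testing that change would call for a two-tone minimum.

The report, however, concerns the whole session. Pooling supplies roughly 100–120 trials per tone type before rejection, for a much larger effect. An undetected difference between phases cannot change whether their average shows mismatch.

The class should keep the five-tone rule, subtract the pooled standard from the pooled deviant, and expect a clear negativity at roughly 100–250 ms.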